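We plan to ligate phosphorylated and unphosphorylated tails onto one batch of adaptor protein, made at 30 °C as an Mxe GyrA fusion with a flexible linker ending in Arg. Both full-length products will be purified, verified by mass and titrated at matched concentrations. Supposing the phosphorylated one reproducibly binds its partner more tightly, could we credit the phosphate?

Your construct keeps an easily broken linkage in warm cells, and such linkages can give way before they are wanted. With Arg, that can cost nearly half the fusion, whereas the poorly ranked Gly can lose under a tenth and still thiolyze well. Reports vary, so check that in a pilot if yield ever becomes your question.

To distort this comparison, however, early cleavage would have to change what enters the titration. Hydrolyzed fragments cannot ligate, and you are measuring equal concentrations of purified, full-length proteins with identical junctions. The loss affects only how much you have.

So yes, you could conclude that the phosphate strengthens binding in this construct. Keep the Arg junction and run the titrations as planned.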